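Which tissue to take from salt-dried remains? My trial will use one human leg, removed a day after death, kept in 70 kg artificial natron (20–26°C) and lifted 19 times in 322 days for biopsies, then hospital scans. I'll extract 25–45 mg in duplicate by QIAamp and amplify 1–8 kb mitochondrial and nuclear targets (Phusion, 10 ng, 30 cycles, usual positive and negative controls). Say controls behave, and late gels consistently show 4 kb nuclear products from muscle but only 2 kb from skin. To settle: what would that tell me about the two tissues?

With equal DNA input, the longest product reflects how much long, undamaged template survives. Could handlers' intact DNA be supplying the 4 kb band after so many lifts? Clean blanks cover only the laboratory steps, but handling deposits DNA mainly on skin, which would give skin the longer products. I see the opposite. Stray contamination during extraction would not consistently pick out muscle across duplicates and dates either, so the difference belongs to the tissues.

In this leg, muscle preserves amplifiable nuclear DNA better than skin during months in natron. I would take muscle, with skin still useful for targets up to about 2 kb.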